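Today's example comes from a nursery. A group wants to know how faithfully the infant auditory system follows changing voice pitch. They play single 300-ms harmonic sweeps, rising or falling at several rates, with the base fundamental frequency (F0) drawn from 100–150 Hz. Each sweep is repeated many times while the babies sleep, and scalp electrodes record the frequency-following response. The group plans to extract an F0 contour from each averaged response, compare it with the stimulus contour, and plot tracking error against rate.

Should they change the design? Recall when single sweeps at varying heights cause trouble. A listener asked "up or down?" answers partly by how high the sound is overall. Randomizing the base F0 makes height useless without stopping people from using it, so a steep fall that starts very high can get called "up". For that listener, we would prefer picking the odd one out among sweeps that cover the same range.

But these babies are asleep, and the measurement is a voltage. Nobody chooses a label, so there is no decision in which "high" could be mistaken for "rising". A three-sound trial would add nothing.

They should therefore go ahead. Average the repetitions of each stimulus, estimate F0 in short sliding windows, allow for neural delay, and take the root-mean-square difference from the stimulus contour. Confirm that responses exceed the noise floor, and plot error by rate and direction. The result describes neural tracking, which is what they set out to measure.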